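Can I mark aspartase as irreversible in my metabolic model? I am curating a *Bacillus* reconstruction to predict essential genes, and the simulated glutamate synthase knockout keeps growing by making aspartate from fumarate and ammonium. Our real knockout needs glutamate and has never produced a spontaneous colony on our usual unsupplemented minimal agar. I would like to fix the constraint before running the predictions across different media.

An empty selection plate speaks only for the substrate concentration in it. Reversed aspartase assimilates ammonium inefficiently, so mutants using it may need several times what ordinary agar supplies. Blocking the reaction now could give you false essentiality calls in ammonium-rich media.

Replate about 10⁷ washed cells per dish on glucose agar with 134 mM ammonium sulphate and 74 mM urea. Include your usual recipe and each addition separately, and allow at least eight days at 37°C. If colonies arise and depend on aspartase, make the constraint specific to the medium.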